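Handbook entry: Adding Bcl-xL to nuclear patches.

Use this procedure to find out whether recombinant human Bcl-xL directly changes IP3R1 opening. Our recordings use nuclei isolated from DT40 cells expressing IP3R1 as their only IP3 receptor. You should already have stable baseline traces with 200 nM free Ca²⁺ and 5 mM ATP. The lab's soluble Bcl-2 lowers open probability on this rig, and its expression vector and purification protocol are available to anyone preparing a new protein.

1. Express all of Bcl-xL, residues 1–233, with an N-terminal His6 tag. Copying the soluble Bcl-2 design risks a false negative, because purified Bcl-2 inhibits without its membrane anchor while Bcl-xL appears to need it.

2. Confirm the tail by intact mass. E. coli can clip it without any warning from the tag or an ordinary gel. If it is clipped, purify from inclusion bodies.

3. Titrate 8–500 nM protein against dye-loaded liposomes with 100 nM Bax and 20 nM cBid. Expect a few tens of nanomolar to halve release. Folding measurements cannot replace this step, since anchorless protein can be more stable yet inactive in this range.

4. Record with 0.1, 0.3 and 1 µM protein at about 1 µM IP3, because saturating agonist hides inhibition. Also look for sensitization at 100 nM IP3.

5. Include vehicle, soluble Bcl-2 as a positive control, and liposome-active full-length K87D for specificity.

6. Run anchorless Bcl-xL alongside. The channel evidence is thin, and this comparison shows whether the anchor matters on our rig.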